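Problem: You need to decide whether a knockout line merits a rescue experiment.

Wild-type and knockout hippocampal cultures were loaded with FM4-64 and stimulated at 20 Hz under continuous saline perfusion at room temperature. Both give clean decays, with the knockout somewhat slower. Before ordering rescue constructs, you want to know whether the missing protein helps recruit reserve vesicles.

Possible cause: The difference could lie in either fusion or dye escape. FM4-64 comes off membranes slowly, and perfusion clears only what has reached solution. The observed rate is roughly the true rate multiplied by the fraction of dye lost per fusion. A knockout that merely retrieves membrane sooner could therefore appear to recruit vesicles poorly.

Remedy: Record both genotypes again before ordering anything.

1. Rinse after loading with a β-cyclodextrin scavenger, starting at about 1 mM Captisol or Advasep-7.
2. Leave it in the perfusate, with glutamate receptor blockers, for the baseline and every train. This is the essential change, because an earlier rinse cannot capture dye that fusion exposes later.
3. Collect several minutes of baseline and drop runs that fade by more than about 1.5% per minute. Applying this limit to individual boutons disproportionately removes dim ones.
4. Close with 100 seconds at 20 Hz. Subtract the residual signal and scale to baseline.
5. Compute k = −(dF/dt)/F in windows of about 20 seconds, taking F at each window's start. Use a single exponential only if k is steady. For wild type, expect a time constant near 30 seconds.

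Verification: The remedy has not worked uniformly across labs, so test it in both genotypes. Run FM4-64 with and without scavenger, and rapidly dissociating FM2-10 with scavenger. If FM2-10 still outpaces scavenged FM4-64, improve clearance before comparing genotypes. Also measure the drop across a brief train, using the rests on either side. Its fractional loss per second of stimulation should roughly match the start of a long train.

Decision: A slowing that survives these checks supports a recruitment defect and justifies the rescue, since the readily releasable pool empties within seconds. If it disappears, the original difference may have reflected dye retention. Never compare one genotype recorded with scavenger against the other recorded without it.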